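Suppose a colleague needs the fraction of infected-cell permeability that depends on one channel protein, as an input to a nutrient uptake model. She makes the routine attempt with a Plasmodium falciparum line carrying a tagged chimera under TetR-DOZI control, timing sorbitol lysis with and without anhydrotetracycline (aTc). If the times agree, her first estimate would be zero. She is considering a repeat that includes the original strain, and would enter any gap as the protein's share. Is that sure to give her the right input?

No. Adding the parent will reveal a shared deficit, but it cannot assign that deficit to the protein.

She should still add it. A line of this kind can have reduced transport while on aTc, and removing about 90% of the protein can then change nothing detectably. Her two cultures could agree while both are abnormal. Entering zero would tell the model that the protein does nothing, and every prediction would inherit that unsupported claim.

I would ask her to proceed as follows.

1. Culture the unmodified parent and the engineered line side by side, each with and without 2 μM aTc.

2. Match stages and record inhibitor-free lysis half-times in 280 mM sorbitol in at least three independent trials. Use their reciprocals as the measure of permeability.

3. Check whether aTc changes the parent, and adjust the dose or correct for it if so. Then compare each engineered arm with the parent, and only afterwards with the other arm.

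4. If the +aTc arm is low, blot it beside the parent using an antibody to the native protein. Try another clone or a tag-only line as well. Incomplete rescue of translation is one possible explanation, but so are a poorly working chimera, aftereffects of blasticidin S and a clonal oddity. She should not count on doubling the aTc, since the limited evidence from one CLAG3 clone points to toxicity without recovery.

5. If withdrawal still has no detectable effect, consider a knockout in the same background. This is a workable follow-up even if the +aTc arm matches the parent, because residual protein may sustain transport. She should also check paralogue transcripts for possible compensation.

If both arms prove equally low, she should report the line's impairment and the lack of a detectable further effect. She should enter neither zero nor the gap as the protein's share, and run the model over a range of values until she has better evidence.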